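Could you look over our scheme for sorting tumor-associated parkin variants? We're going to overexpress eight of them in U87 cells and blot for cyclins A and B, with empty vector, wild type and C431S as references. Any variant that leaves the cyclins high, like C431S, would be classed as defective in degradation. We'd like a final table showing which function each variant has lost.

Add cyclin mRNA measurements for every construct. C431S impairs repression of both transcripts as well as preventing the protein decrease, so a variant that resembles it on a blot could have lost repression, degradation or both.

1. Score mRNA and protein separately against empty vector and comparably expressed wild type.

2. Add a reference that keeps the catalytic cysteine: wild-type parkin with an N-terminal nuclear export signal, stably delivered by lentivirus. In U87 it represses neither transcript and leaves cyclin A protein high, yet still lowers cyclin B protein. Verify its cytosolic shift by imaging and fractionation.

3. Titrate wild type down to match this much less abundant fusion. Otherwise, low dose could pass for an effect of location.

4. Follow up variants that repress poorly with promoter occupancy and reporters with and without the binding site.

5. Use cyclin B ubiquitination and half-life to judge degradation, including for variants that lower the protein without lowering its mRNA.

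Give your table separate columns for repression and degradation, and fill each from its own assays.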